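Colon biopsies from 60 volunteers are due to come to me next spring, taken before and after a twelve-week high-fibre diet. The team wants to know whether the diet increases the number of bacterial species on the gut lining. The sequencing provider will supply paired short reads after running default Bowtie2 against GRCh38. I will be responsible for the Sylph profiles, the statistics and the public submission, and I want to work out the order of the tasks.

The convenient order would be to make the submission files and then count species in them. That assumes extra human read removal leaves the count alone. For nasal swabs with our provider's type of cleaning, it doesn't: a strict second pass strips out about two-thirds of Sylph's species. I can't carry that fraction over to biopsies, where the drop isn't established, so I'll start with the same filter and measure its effect.

First, I'll keep the provider's files in restricted storage and confirm that both visits receive the same processing. This matters most, because a pipeline change between visits could pass for an effect of fibre.

Second, I'll take both biopsies from five volunteers, giving ten samples. I'll feed the mates to Bowtie2 as unpaired reads, with `--very-sensitive-local` and a T2T-CHM13 index, and delete each pair in which either read aligns. I should budget more than double the default running time.

Third, I'll profile the original and refiltered files with one Sylph configuration and one GTDB release, and tabulate the two counts for each biopsy. I won't accept a low Bray-Curtis value or good viral retention as a shortcut, because both can accompany a steep fall in richness.

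Fourth, if the counts decline, my first move will be to map the deleted reads to T2T-CHM13 and to genomes of a few species that dropped out. I might be losing real organisms, or I might be clearing away human reads mistaken for bacteria. The provider's version gets preference for diversity only if the reads align better to the bacteria and fall widely across their genomes.

Fifth, I'll strictly filter everything for submission, without promising the volunteers that this makes them anonymous.

Finally, I'll fix the analysis version before looking at the diet effect, use it for every biopsy, and put its filter settings and reference in each table of counts.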